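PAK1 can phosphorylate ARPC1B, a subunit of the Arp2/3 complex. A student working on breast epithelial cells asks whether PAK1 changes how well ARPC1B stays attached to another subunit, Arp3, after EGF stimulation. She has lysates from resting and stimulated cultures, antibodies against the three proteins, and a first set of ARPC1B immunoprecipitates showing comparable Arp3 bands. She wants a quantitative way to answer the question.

Begin with what produces a band. Suppose the lysate contains N complexes, a fraction f of them are attached to PAK1, and stimulation removes Arp3 from a proportion d of those. Assume that altered complexes do not build up after PAK1 releases them.

1. An ARPC1B antibody samples all N complexes. After stimulation, N − Nfd still carry Arp3.
2. Dividing by N gives an Arp3/ARPC1B ratio, relative to resting cells, of 1 − fd. For illustration, f = 0.02 and d = 0.5 give 0.99, which a blot cannot distinguish from 1.
3. A PAK1 antibody samples only Nf complexes. Of these, Nf(1 − d) still carry Arp3.
4. Dividing by Nf gives 1 − d. The factor f has cancelled, and the same event now gives a ratio of 0.5.

She should therefore immunoprecipitate PAK1, with an antibody that recognizes it whether active or inactive, and blot for all three proteins. With R defined as Arp3/ARPC1B in that eluate, d is approximately 1 − R(stimulated)/R(resting).

The derivation assumes that f stays constant, so she must check that ARPC1B/PAK1 is steady. If both subunits decline in proportion, the kinase has merely bound fewer complexes.

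The price of cancelling f is a faint signal, because yield still scales with Nf. She may need milligrams of lysate, along with a buffer shown to preserve binding, an IgG control and even inputs. A pilot gives a low estimate of f as the fraction of ARPC1B recovered divided by the fraction of PAK1 recovered. It also reveals whether binding lasts long enough, which matters because experience with this design comes mainly from Akt.

Finally, a PAK inhibitor tests whether the change requires kinase activity. The algebra cannot separate loss of Arp3 from selective binding to ARPC1B that already lacks it, nor show what the bound pool contributes to actin assembly.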